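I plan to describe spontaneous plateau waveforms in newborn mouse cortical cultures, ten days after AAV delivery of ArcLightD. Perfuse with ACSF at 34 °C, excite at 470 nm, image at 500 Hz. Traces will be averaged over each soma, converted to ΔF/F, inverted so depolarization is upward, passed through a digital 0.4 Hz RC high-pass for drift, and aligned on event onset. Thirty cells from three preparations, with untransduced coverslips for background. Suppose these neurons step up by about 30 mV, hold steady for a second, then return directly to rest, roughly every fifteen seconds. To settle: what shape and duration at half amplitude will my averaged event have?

The average will be a sharp peak that sags almost to baseline, followed by a nearly equal downward swing. Its width at half amplitude will be roughly 0.3 seconds, although the real plateau lasts a full second.

The cause is the high-pass filter, whose time constant is 1/(2π × 0.4 Hz), or about 0.40 seconds. A steady step decays through it exponentially, reaching half height at 0.28 seconds and about 8% at one second. The return to rest then drives the trace below baseline by roughly 90% of the step, with recovery over the next second or so. ArcLightD's response, over tens of milliseconds, will round the edges and slightly broaden the peak. Every event is distorted alike, so averaging thirty cells will preserve what looks like a decaying depolarization and a large afterhyperpolarization.

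I should drop this filter and correct drift by fitting a baseline to the quiet stretches between events. That will recover the flat top and a width of about one second.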